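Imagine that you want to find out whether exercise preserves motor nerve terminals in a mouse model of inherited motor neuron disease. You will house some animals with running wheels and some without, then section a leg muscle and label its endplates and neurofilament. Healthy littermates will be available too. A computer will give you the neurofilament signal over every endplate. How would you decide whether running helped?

Remember that a broken axon can still stain. In mice with complex gangliosides confined to neurons, anti-GM1 and complement often leave stained fragments at six hours, and signal software can miss protection. Your disease model needs checking for this. Stain and image diseased and healthy muscle together, unsaturated. Choose endplates by bungarotoxin, and classify terminals blind, by preset rules, as continuous, fragmented or absent. Healthy ones should seldom look broken. Now run the software on them. Keep it if both damaged classes stand clearly apart from normal. If many fragments pass as healthy, compare each mouse's percentage of continuous terminals.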